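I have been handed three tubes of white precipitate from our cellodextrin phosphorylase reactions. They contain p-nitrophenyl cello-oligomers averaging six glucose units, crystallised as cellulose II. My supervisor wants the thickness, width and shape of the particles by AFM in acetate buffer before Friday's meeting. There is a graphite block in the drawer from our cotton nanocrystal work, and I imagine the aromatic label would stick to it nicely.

I should use freshly cleaved mica instead. This material appears as rigid sheets on mica, whereas graphite gives soft, round, poorly tracked features. Both stand roughly 4 nm high, so a sensible thickness would not warn me about unreliable outlines. I will spread 60 µL at 4 mg/mL in water over 1 cm², air-dry for 16 hours, rinse, and tap gently under buffer, measuring only isolated sheets. Dilute, never-dried adsorption is untested and the evidence is mostly qualitative, so I will describe my particles as mica-bound, dried and rehydrated.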